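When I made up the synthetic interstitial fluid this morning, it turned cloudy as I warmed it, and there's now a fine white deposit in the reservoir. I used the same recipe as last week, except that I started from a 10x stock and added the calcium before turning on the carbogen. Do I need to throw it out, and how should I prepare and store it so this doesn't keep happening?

Yes, throw it out. The deposit is almost certainly calcium carbonate, perhaps with some calcium phosphate. Ungassed bicarbonate solution loses CO2 and turns alkaline, and warming encourages the calcium to precipitate. Bubbling may clear a faint haze, but with a settled deposit you can't trust the free calcium, which affects fiber excitability.

For the next batch:

1. Make the 10x stock without calcium, magnesium, bicarbonate or sugars, and keep it at 4 °C for up to a month. Store calcium chloride and magnesium sulfate as separate 1 M stocks.
2. On the day, dilute the stock to about 90% of the final volume, then dissolve the bicarbonate, glucose and sucrose.
3. Bubble with carbogen for 15 to 20 minutes at room temperature.
4. Add the magnesium, then the calcium dropwise while stirring, and make up to volume. For the usual 1.5 to 2 mM calcium, that is 1.5 to 2 mL of stock per liter.
5. Keep gassing as you warm it, with the reservoir loosely covered, and check for a pH of about 7.4 at 32 °C. Discard leftovers at the end of the day.

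Before refilling the rig, flush the reservoir and lines with dilute acetic or citric acid, around 1%, and rinse with deionized water until the outflow is no longer acidic. Leftover crystals seed more precipitation, and they often hide in the heat exchanger.

Check your current 10x stock too. If it contains bicarbonate, it may have become alkaline in storage, and I would remake it. If a properly gassed batch still clouds, warm a sample in a clean beaker while bubbling. If that stays clear, look for residue or an overheating element in the rig. If it clouds too, check the gas supply, the dilution and which calcium chloride hydrate you weighed. Meanwhile, last week's method will get you recording today.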